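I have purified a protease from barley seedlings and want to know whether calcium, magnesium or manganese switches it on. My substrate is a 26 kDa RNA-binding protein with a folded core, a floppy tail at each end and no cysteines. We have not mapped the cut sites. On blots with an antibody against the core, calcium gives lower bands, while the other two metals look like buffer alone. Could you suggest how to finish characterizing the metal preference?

Keep magnesium and manganese on your list. A cofactor can change how far in a protease cuts, and a protein missing 2 kDa of tail would still bind your antibody and could merge with the starting band. Calcium shows only that you can detect deeper cuts.

Since the preferred tail is unknown, make two substrates, each with a single Cy5-labeled cysteine at one extreme end. Even a tiny clip at that end will remove the dye from the parent band. Clear away all free dye.

Run time courses with each metal, alongside no-added-metal, no-enzyme and inactive-enzyme controls. Use Tris-Tricine gels, stop before the front runs off, and scan entire lanes before staining. Count a metal as activating if any product, however small, builds up above the controls while full-length fluorescence falls.

Using the substrate that loses its label faster, divide full-length signal by its starting value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. Rank the metals by k(1 − P). Your enzyme may not trim tails at all, but this will tell you.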